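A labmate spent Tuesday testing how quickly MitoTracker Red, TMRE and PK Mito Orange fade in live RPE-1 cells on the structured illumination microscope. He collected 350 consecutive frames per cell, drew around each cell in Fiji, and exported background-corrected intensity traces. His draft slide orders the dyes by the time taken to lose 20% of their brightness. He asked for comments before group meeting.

Dye that escapes light-damaged mitochondria can settle in the endoplasmic reticulum and still be counted within a cell outline. These traces may thus reward leakage, sometimes even showing early brightening, and the slide's order could be wrong. He should generate an Otsu mask for each frame, verify that it follows only mitochondria, and measure the unsmoothed, unrescaled data within it. After subtracting background and dividing by the starting value, he should read off the 20% loss again and show both traces together. Signal outside mitochondria and growth in mitochondrial width each deserve their own plot.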